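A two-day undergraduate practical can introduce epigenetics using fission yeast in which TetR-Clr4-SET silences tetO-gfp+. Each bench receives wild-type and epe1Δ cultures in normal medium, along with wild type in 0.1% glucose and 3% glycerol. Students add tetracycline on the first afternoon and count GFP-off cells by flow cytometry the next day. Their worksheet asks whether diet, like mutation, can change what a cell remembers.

Have students compare GFP distributions before adding tetracycline, using common settings, a common size gate, and normal-glucose wild type as the reference. Low glucose reduces Epe1 and boosts silencing outside the mating-type boundary, yet this reporter starts less silenced in it. Next-day counts therefore cannot simply measure memory, and dividing by first-day counts does not equalize the chromatin.

When the brighter start reproduces across benches, the correct worksheet answer is that low glucose weakens initial silencing and this assay leaves inheritance unresolved. Teach memory itself with wild type and epe1Δ in normal medium.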